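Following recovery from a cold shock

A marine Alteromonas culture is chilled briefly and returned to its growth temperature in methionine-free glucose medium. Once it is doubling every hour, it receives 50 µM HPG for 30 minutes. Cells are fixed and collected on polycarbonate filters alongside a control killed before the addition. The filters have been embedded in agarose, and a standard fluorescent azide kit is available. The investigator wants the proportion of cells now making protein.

The filters can be processed as they are. Reagent choice and handling order become decisive when cells contain only traces of HPG, as in deep water incubated at nanomolar concentrations. Agarose background, membrane fluorescence and inefficient clicking then conceal real activity, which calls for picolyl azide before embedding and transfer to gelatine-coated glass.

This culture, however, was growing rapidly with micromolar HPG for half a generation. Its active cells should be heavily labelled and stand far above the background. Making them brighter would scarcely alter the count, whereas transfer would add work and an opportunity to lose cells.

Apply the standard azide in fresh copper mixture according to the kit instructions, wash thoroughly, counterstain with DAPI and photograph directly on the membrane. Choose an exposure that avoids saturation and keep it for both sample and control. Set the threshold so that fewer than 2% of killed cells exceed it. The active proportion is the number of cells showing both signals divided by the DAPI total. A clear separation between labelled cells and the control confirms that sensitivity is adequate.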